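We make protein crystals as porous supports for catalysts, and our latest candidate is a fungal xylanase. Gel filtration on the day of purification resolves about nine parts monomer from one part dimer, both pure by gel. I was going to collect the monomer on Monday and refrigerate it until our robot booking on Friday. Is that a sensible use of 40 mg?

Put the wait before the final column. If the forms exchange slowly, Monday's pool will be mixed by Friday, and possibly only one freshly separated form crystallizes. Meanwhile, cold storage may turn your minor dimer into the majority.

Fractionate half on Monday and flash-freeze the pools. Hold half at 4 °C and several mg/mL, checking the dimer's share of both peak areas daily, since evidence for this behaviour is sparse. Separate early and freeze if recovery drops. Otherwise, fractionate on Friday and immediately screen both species, unmixed, at equal mg/mL.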